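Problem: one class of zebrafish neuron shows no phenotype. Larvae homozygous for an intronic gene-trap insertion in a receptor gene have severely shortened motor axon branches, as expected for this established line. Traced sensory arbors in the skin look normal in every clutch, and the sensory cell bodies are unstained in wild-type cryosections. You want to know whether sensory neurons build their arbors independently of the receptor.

Possible cause: the coding exons are still present, and some transcripts may splice past the cassette. The resulting protein could satisfy sensory neurons while motor neurons fail. A severe motor defect therefore does not establish complete loss, and scoring more clutches only repeats the same uncertainty.

Remedy: test a heritable deletion.

1. Obtain or make a germline deletion that disrupts the coding sequence early, and outcross it to the trap's background.
2. Incross carriers and confirm protein loss in homozygotes by western blot with a validated antibody. Maternal product can persist in young fish, so check at the stages when arbors grow.
3. Trace both neuron classes in stage-matched deletion, trap and wild-type larvae, scoring heterozygotes separately.
4. Revisit the negative stain with a tagged allele or single-cell sequencing at several stages. Image entire neurons, since sections through cell bodies can miss protein in processes.

Interpretation: abnormal sensory arbors in the deletion mean both classes need the gene. Normal arbors support selectivity for this readout. Meanwhile, report only that this allele revealed no sensory defect.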